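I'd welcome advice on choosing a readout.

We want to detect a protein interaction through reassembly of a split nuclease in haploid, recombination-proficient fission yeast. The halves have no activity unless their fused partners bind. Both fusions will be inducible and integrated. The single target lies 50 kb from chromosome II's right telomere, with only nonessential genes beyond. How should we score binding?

Spontaneous reassembly would be most people's concern, but your halves need their partners.

The risk lies in scoring a remote consequence, since each added requirement lets true positives slip away. The copper pump ATP7A, for instance, can be abundant yet invisible by staining unless concentrated in the Golgi. If you require death as well as cutting, you will reject real partners.

Breaks at your site can heal in nearly all cells. The tip is lost, and about 19 kb is degraded inward before a repeat recombines to provide a new end.

Score that loss by inserting a marker distal to the target. Induce without selecting for it, recover colonies on noninducing medium, and replica-plate. Subtract uninduced background, confirm loss by PCR to exclude silencing, and validate against directly measured cutting with a known binding pair.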